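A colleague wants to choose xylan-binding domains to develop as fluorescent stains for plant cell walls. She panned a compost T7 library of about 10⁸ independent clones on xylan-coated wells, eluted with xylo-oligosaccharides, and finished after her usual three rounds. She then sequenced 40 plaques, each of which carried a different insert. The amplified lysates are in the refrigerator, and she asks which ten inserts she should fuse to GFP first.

These inserts are probably background, so postpone the fusions. Glycan panning can enrich just 15-fold per round, including amplification. A binder starting at 10⁻⁸ would now be near 10⁻⁸ × 15³, giving 40 picks roughly a 0.1% chance of including it.

Reaching a tenth of the pool requires log(0.11/10⁻⁸)/log(15), or about six rounds. She should resume from her last lysate, continue through round eight, and shortlist recurring inserts for binding tests. The 15-fold figure is thinly supported, but she can check it by following a known xylan binder spiked into insertless phage.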